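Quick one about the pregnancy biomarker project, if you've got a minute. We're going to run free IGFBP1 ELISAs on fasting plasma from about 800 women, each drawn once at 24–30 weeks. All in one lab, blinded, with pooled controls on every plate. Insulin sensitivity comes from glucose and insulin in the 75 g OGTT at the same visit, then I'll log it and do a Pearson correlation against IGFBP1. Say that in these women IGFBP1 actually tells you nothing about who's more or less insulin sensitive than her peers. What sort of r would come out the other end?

The thing that catches my eye is the six-week sampling window. Both measures change over pregnancy, so in principle the week of the draw could link them even if they were unrelated among women at the same stage.

For that to matter, though, both would have to track gestational week fairly strongly within your window, because the induced correlation is roughly the product of their separate correlations with week. IGFBP1 does most of its rising early in pregnancy and is fairly flat by 24–30 weeks. Insulin sensitivity is still falling, but the drift over those weeks is small beside the severalfold differences between women. As a rough estimate, if each correlated with week at 0.1 to 0.2, you'd get a spurious r of only 0.01 to 0.04 in size. That is around your sampling noise or below it. The ELISA is also a separate measurement from the glucose and insulin, so there's no shared term building a correlation into the arithmetic.

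So you'd get an r close to zero. With 800 women the standard error is about 0.035, which puts the result between roughly −0.07 and +0.07 about 95% of the time. If you saw something like 0.2 or 0.3, neither chance nor the spread of visit dates would be a credible explanation.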